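To find genes that make a worm's fertilisation pouch contract, people count how many pouches hold an embryo. I read that a knockdown can score normally in crawling worms, yet often fail to pass embryos in immobilised ones. Possibly the body's movement empties a weak pouch, though that hasn't been tested directly.

What I take from this is that ordinary conditions may support a second way of finishing a job, so that losing the first appears harmless.

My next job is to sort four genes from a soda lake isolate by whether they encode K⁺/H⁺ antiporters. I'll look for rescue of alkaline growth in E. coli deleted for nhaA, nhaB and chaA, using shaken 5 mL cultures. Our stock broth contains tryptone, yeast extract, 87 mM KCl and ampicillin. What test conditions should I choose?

Growth, like an empty pouch, is only an end result. My empty-vector strain corresponds to the knockdown, and the KCl to the freedom to crawl. Extra potassium lets this host grow at pH 8.0, probably by supporting transporters it still has. I would see growth everywhere and underrate my clones.

The worms can't tell me which pH to use. It is a particular fact of this system that pH 8.5 stops the control but can also stop cells with a working antiporter.

I'll therefore withdraw the help, using 10 g tryptone and 5 g yeast extract per litre with 100 mM HEPES–Tris at pH 8.0, and no KCl, NaCl, KOH or NaOH. I'll inoculate at 1% from neutral precultures without added KCl and read OD600 after 24 hours at 37 °C. For the run to count, a known K⁺/H⁺ antiporter must rescue, empty vector and a Na⁺(Li⁺)-only antiporter must fail, and all strains must grow at pH 7.0.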